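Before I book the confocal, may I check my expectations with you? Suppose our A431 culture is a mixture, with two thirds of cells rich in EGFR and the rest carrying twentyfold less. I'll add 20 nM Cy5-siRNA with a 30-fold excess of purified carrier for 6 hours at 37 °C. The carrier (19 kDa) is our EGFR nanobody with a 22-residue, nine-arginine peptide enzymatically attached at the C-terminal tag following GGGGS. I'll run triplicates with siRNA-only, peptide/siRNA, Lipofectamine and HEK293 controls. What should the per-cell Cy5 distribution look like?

My first expectation is two populations, since uptake should follow EGFR abundance. That would fail if the arginine peptide distorted the nanobody or covered its binding loops, leaving only charge-driven uptake. But you attach it to an already folded, sturdy domain, through a spacer, at the end opposite those loops, and siRNA will tie up some of the charge. Recognition should survive.

So I'd expect about two thirds of cells to be bright with Cy5 puncta and one third dim, nearer HEK293. The gap will probably be under twentyfold, since both share some nonspecific uptake. Free siRNA should give little signal, while peptide/siRNA and Lipofectamine shouldn't track EGFR. The bimodal prediction holds.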